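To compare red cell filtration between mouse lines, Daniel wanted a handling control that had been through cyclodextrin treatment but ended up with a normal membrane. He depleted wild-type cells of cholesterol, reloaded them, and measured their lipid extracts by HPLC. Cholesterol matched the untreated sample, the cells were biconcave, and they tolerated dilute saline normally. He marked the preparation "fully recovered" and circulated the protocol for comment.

The label goes beyond Daniel's evidence. All three checks can pass in red cells that have failed to rebuild the small cholesterol-rich patches on their rims and that still filter poorly. HPLC reports only the amount, biconcavity survives loss of the patches, and osmotic resistance can recover without them.

He needs to see where the cholesterol sits. He should divide fresh blood from each mouse into untreated, depleted and reloaded portions, and expose the unfixed cells to the fluorescent cholesterol reporter mCherry-D4 (0.55 µM, 25 minutes, 20 °C). After a gentle wash, every portion should get identical attachment and spreading times before immediate confocal imaging.

The decisive step is to record rim and central patches separately for each visible face, since central ones can return alone. "Fully recovered" is justified only if patch number and the proportion on the rim also fall within limits set beforehand from untreated replicates.

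The evidence for this behaviour is slim and may not transfer to mice, so he should first establish that his untreated cells show rim patches.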